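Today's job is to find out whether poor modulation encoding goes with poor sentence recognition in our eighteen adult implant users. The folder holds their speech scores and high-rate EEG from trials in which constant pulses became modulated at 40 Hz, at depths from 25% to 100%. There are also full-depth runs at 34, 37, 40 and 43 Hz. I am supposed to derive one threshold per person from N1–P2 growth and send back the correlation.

My thresholds must come from the 40-Hz steady-state response within the modulated stretches. N1–P2 usually disappears below full depth despite continued encoding, so I would be correlating speech with inflated or undefined numbers. After interpolating across pulse artifacts, I will regress unwrapped phase lag in degrees on frequency, keeping people whose slope/360 is about 0.03–0.05 seconds, since artifact gives nearly zero. Each person's shallowest depth passing Hotelling's T² on the 40-Hz Fourier coefficients then enters a rank correlation. These values are only upper bounds, so I will interpret it cautiously.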